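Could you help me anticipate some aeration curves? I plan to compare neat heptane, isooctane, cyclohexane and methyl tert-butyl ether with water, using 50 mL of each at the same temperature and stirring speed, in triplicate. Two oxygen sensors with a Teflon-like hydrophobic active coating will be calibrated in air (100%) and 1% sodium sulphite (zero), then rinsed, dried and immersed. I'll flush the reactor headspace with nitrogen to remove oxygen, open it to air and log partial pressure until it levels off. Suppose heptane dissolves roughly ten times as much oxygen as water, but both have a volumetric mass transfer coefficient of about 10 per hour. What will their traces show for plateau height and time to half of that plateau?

I first need to separate partial pressure from concentration. At equilibrium with air, heptane holds ten times as much oxygen as water, but at the same partial pressure, which is what these sensors report. Its greater capacity does not slow the approach either, because the flux at a given kLa is also ten times larger. Solubility cancels, leaving a half-time of ln 2 divided by kLa.

Would a calibration in air and aqueous sulphite carry over to heptane? A solvent could swell the coating and alter its oxygen response, an error that both sensors would share. That would worry me with silicone or polystyrene, but Teflon-like fluoropolymers take up little hydrocarbon. A constant gain error would also cancel when I measure time to half of each trace's own plateau. Changing that time appreciably would take strong nonlinearity, drift during the run or a lag approaching a minute or more, none of which seems likely here. Rechecking the air and zero readings afterwards would reveal lasting changes.

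The gas above the liquids also differs, since vapour dilutes the air, and this does not cancel exactly. Near 25 °C, saturated vapour makes up roughly 3% of an atmosphere over water and 6% over heptane, so their plateaus would differ by only a few percent. Cyclohexane and especially methyl tert-butyl ether are more volatile and could read noticeably lower if the headspace is poorly ventilated, but that does not affect this pair.

I therefore expect the heptane and water traces to nearly overlap. Both should level off close to 100% air saturation, about 20 to 21 kPa, and reach half of that in about 4.2 minutes, counted from when air replaces the headspace nitrogen. Both will be about 95% complete at 18 minutes. The tenfold difference will appear only when you convert partial pressure to concentration.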